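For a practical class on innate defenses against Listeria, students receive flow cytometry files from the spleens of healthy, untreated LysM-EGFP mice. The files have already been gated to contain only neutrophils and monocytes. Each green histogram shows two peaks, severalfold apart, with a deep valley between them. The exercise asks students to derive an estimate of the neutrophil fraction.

Each cell fluoresces according to its lysozyme promoter activity, so the histogram sums two distributions, weighted by abundance. The fraction above a threshold is F = pa + (1 − p)b, where p is the neutrophil fraction, and a and b are the proportions of neutrophils and monocytes exceeding it.

Established splenic Listeria infection makes the distributions nearly coincide, so a approaches b and F says little about p. These mice are uninfected, and their peaks separate. A threshold in the valley gives a near one and b near zero, so report F as the neutrophil fraction.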